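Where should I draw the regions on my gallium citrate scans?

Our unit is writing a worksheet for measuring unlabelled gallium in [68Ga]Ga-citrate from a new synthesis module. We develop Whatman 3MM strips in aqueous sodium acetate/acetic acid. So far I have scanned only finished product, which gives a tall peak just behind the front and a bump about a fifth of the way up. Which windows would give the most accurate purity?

Best answer: Switch to iTLC-SG before choosing windows. In your buffer, paper can split free gallium, sending part to Rf 0.95 beneath the product and inflating purity whatever regions you draw. On iTLC-SG, expect free gallium near 0.1 and citrate near 0.9. Reports from other labs are mixed, so verify that plain generator eluate leaves the product region clear. Then divide at about 0.5 and report the upper region's percentage of total counts, corrected for background and decay. Check for colloid at the origin of a second iTLC-SG strip run in acid-citrate-dextrose solution A.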